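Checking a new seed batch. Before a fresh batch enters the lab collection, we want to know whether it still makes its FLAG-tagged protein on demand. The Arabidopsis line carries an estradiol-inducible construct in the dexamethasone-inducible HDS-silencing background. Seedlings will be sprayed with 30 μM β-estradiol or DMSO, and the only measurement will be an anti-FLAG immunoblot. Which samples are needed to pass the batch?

Estradiol-treated seedlings differ from their vehicle controls in both transgene expression and exposure to the chemical. That matters when interpreting stress markers, because estradiol alone dampens MEcPP-triggered BiP3 and spliced bZIP60, and such experiments need the stressed parent under both treatments. Here the sole question is whether the tagged protein appears, so one line with and without estradiol is enough.

1. Divide seedlings from the batch into two sets of plates, keeping age and growth conditions alike so that the extracts are comparable.
2. Spray one set with 30 μM estradiol and the other with matched DMSO. Keep them apart while spraying, since drift could induce the controls.
3. Harvest both after the line's usual induction period and load equal amounts of protein, so that band intensity reflects expression.
4. Stain the membrane for total protein and probe for FLAG. The stain distinguishes failed transfer from failed induction.
5. Pass the batch if a band of the expected size is clear after estradiol and faint or absent after DMSO.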